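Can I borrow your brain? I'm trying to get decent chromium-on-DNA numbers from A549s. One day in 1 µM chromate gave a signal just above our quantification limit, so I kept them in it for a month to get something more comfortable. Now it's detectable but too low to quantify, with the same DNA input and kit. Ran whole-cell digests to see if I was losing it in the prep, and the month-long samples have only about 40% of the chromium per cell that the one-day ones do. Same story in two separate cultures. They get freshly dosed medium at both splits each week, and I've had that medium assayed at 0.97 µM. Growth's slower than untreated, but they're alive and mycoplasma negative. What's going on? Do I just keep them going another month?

I wouldn't give them another month. In regularly split A549s, chromium can level off within a week or so at well below the one-day value, despite fresh dosing and slower growth. Your 40% fits that, and would explain the weaker DNA signal without any loss in the prep.

Why it settles lower is uncertain. Division dilutes chromium between feeds, and denser cultures may take up less per cell. The cells might also have adapted to admit less chromate, which enters through sulfate transporters. Or, three or four days after feeding, the medium may have reduced much of the Cr(VI) to poorly absorbed Cr(III), which a total chromium assay wouldn't reveal.

If you need the cause, plate long-term and passage-matched untreated cells at equal density, give both fresh 1 µM chromate for 24 hours, and digest. Use chromium-53 enriched chromate if available, to distinguish new uptake, or subtract parallel wells given no fresh dose. Lower uptake in the long-term cells suggests adaptation. Equal uptake points to density or timing, so match harvest density, check spent medium for Cr(VI), redose daily if it's depleted and harvest 24 hours after the last dose. Compare cell diameters too, as smaller cells hold less.

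For comfortable DNA numbers, try fresh cells at 2, 5 and 10 µM for three hours and 24 hours, checking viability. If 1 µM is essential, stay with one day, pool dishes and digest three to five times more DNA in the same final volume. Pooling should also help if you need the long-term figure. Freeze some long-term cells before stopping.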